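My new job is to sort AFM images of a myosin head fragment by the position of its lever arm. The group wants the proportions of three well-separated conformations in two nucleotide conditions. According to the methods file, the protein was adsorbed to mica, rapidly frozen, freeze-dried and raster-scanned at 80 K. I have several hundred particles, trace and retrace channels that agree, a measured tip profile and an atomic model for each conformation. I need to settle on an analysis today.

My first thought is to match simulated images, so I should ask whether a single pose can explain each particle. It cannot when a protein in buffer shifts and rocks between scan lines. The outline then frays, and a score that counts every pixel equally may prefer the wrong conformation, even with a good tip model and tight tilt bounds. In that case I would generate images with a fresh pose perturbation on each line, train a network to classify and denoise them, and fit orientation afterward.

These particles were frozen onto mica and imaged at 80 K. They had no freedom to wander while the tip passed over them, and the agreement of trace and retrace is consistent with that. There is no molecular jitter to simulate, so I will go ahead with conventional fitting.

First, I will flatten each scan, set the mica to zero height, and center and crop the isolated particles.

Second, I will compute height maps of all three models at the recorded pixel size using the measured tip. I will cover the plausible ways each can rest on the surface and the full circle of in-plane rotations.

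Third, I will slide every template across each particle and calculate the correlation, r = Σab / √(Σa² × Σb²), where a and b are the observed and simulated heights after subtracting their respective means. The highest value gives me both conformation and orientation.

Fourth, I will look at difference maps near the lever arm and check that the winning orientations are physically sensible. Poor fits and near ties will be listed as unassigned.

Fifth, I will run the same search on noisy simulated particles of known state, and pool any classes that this resolution cannot separate.

Last, I will report the proportions for each nucleotide with their counting uncertainties, noting that they describe adsorbed, frozen molecules.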